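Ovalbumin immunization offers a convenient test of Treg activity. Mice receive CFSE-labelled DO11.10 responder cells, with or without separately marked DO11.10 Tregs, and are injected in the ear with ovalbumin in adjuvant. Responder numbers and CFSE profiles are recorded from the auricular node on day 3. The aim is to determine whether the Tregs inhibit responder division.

That sample alone can reverse the answer, because divided cells leave control nodes while Tregs appear to retain them. Collect the auricular node, spleen and ear on days 3, 4 and 5, adjusting the dates with a responder-only pilot. Assess absolute responder counts and CFSE profiles together. Accumulation confined to the node suggests retention, whereas less CFSE loss and fewer cells across sites, without added apoptosis, support inhibited division. Retention remains uncertain after adjuvant immunization, and can be examined by blocking egress with FTY720 in both groups.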